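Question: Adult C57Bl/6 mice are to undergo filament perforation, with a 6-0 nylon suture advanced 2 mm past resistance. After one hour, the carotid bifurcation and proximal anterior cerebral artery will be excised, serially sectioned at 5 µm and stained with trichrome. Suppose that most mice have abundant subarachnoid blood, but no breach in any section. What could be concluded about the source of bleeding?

Model answer: The tissue is chosen by where an instrument is supposed to end up, although nobody sees it arrive. An inflexible probe can leave a winding channel at an early turn, and resistance feels like arrival whatever the tip has met. Intact wall at the destination says nothing about the route.

Here the route includes a sharp bend in the internal carotid just inside the skull, and none of that stretch is examined. It would be wrong to infer that the tear had closed without trace, or that blood had leaked from unbroken vessels. One could conclude only that no breach was found in the excised piece.

The likeliest source is the proximal intracranial carotid, where the filament usually appears to exit in this strain, probably because it fails to take the bend. Because individual mice differ, the test is to collect the whole intracranial artery. Cut it under direct vision, flush with the inner opening of the carotid canal, and include the beginnings of both cerebral branches. Section from the proximal end, seeking a breach flanked by intact vessel. If none appears, examine the stump left in the bone.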